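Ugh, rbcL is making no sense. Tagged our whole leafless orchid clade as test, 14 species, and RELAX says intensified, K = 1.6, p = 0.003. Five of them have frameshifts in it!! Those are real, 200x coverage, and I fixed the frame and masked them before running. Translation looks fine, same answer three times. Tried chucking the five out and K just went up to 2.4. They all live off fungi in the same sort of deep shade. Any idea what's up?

My bet is that your test group mixes lineages under different selection. RELAX fits one K to the lot, so one subclade can drive significant intensification while another is relaxed, even in the same habitat. K rising without the five fits with those being the relaxed ones. Leafless and fungus-fed doesn't always mean nonphotosynthetic: Corallorhiza includes species with green tissue and intact rbcL alongside others with pseudogenes.

Something in the other nine or the reference is pulling K above 1. I'd check in this order:

1. Split the clade at its deepest well-supported nodes, keeping several branches per group. Test each against the same green, leafy relatives, leaving the other groups and uncertain ancestral branches unassigned, and correct for multiple tests. If the directions conflict, report each K and make no clade-wide claim. Check descriptions for green stems or ovaries, and whether the psa, psb and pet genes are intact. Unshared frameshifts would fit recent, independent losses, which leave little time for relaxation to show.

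2. Look at the fitted omega classes. RELAX raises each reference omega to the power K, so extra nonsynonymous change can be fitted by inflating a class above 1, giving "intensified" even as constraint weakens. If overall omega is higher in the test group and mainly the top class moves, distrust the label. If it's lower, the nine probably remain constrained.

3. Find what drives the top class. Run aBSREL and MEME, then repeat the pooled test without any standout species or subclade. Positive selection on rbcL is common in photosynthetic plants, so the signal could be real. For one oddly long branch, check read depth and flanks, since it could be a mitochondrial or nuclear copy.

4. Check the reference. Remove any other mycoheterotrophs and very distant taxa, because K is only relative to that baseline.

Splitting costs power. If the split runs are inconclusive, fit a simple codeml branch model with separate omegas for the reference, the nine and the five, and test the last against omega fixed at 1. Either way, report the frameshifts as your main evidence of loss. They hold whatever K says.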